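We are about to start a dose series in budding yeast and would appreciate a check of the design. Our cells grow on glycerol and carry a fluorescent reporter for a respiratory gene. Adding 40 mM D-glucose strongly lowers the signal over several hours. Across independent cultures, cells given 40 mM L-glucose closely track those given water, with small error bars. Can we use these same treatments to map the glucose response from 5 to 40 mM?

A pattern like yours arises when cells metabolize or specifically recognize D-glucose while the extra solute has little effect. Interpretation gets harder when L-glucose also shifts the signal, since that could reflect either osmolarity or its own activity, and separating them takes equimolar sorbitol.

Your L-glucose cultures follow water at the highest planned dose, which already argues against osmolarity. Go ahead with your design. Pair each D-glucose concentration with equimolar L-glucose, retain the water baseline, and plot the difference between the sugars against dose, with confidence intervals from independent cultures.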